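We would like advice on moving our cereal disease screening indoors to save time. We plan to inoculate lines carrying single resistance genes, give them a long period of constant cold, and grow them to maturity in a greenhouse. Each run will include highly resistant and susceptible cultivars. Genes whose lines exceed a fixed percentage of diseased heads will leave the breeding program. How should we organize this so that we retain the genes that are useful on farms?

Before removing any gene, test its line indoors and in a local field in the same season, and set the two verdicts side by side. Divide one inoculum batch between the settings, match plant numbers roughly, include the susceptible cultivar in both, and apply the same cutoff.

With wheat common bunt, a regime like yours can push several genes over a 10% limit that they meet outdoors. The check cultivars still perform as expected and breeding lines still rank similarly, so neither safeguard catches the loss. If extended cold followed by greenhouse growth favors infection and weakens certain genes, that would account for it. Your own disease and regime could give either agreement or conflict, which is why each line needs its own comparison.

Continue to use the greenhouse for rough ranking and for genes whose verdicts agree. For a gene that fails indoors alone, I suggest giving the field result the benefit of the doubt. Keep that gene in combination with other effective ones, and book it a second season outdoors.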